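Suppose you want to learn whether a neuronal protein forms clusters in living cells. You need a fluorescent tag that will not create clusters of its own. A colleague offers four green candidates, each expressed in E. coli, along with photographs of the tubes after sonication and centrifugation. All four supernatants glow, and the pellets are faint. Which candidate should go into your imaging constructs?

You cannot choose yet. Aggregates can glow too, and sonication can spread them through the supernatant, disguising a poor tag as a soluble one. Instead, extract unsonicated cells with B-PER, a mild detergent, for 15 minutes. Spin for 10 minutes above 20,000 × g, measure both fractions at equal volumes, and favor the candidate with the greatest share of its fluorescence in the supernatant. Then test it in mammalian cells. Experience across laboratories is inconsistent, so verify the effect yourself by lysing one batch each way beside a known soluble control.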